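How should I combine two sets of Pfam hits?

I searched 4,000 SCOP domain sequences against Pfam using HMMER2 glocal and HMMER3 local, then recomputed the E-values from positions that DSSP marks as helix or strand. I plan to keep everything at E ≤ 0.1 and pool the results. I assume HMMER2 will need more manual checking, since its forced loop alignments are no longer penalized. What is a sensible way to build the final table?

Best answer: Set a separate cutoff for each program. Despite the lost loop penalties, it is HMMER3's wrong hits that tend to look more significant, perhaps because it reports fragments already selected for high scores. At 0.1, expect about half of HMMER2's reported errors and most of HMMER3's to survive.

Map each superfamily to all its Pfam models, and label hits to other models as negatives. For each program, calculate FPR(t) = negatives with rescored E ≤ t / all reported negatives, and choose t for your target rate. For 1%, start near 1e-6 for HMMER2 and 1e-9 for HMMER3. Support for those values is limited, so check errors and sensitivity on held-out superfamilies, and inspect strong negatives for real structural similarity.

Before filtering, pair same-model hits that overlap by at least 90%. Score them by averaging (1 − FPR) × model coverage across both programs, with zero for a missing hit.

Report counts too, because HMMER2 can return more negatives overall. This FPR does not tell you what fraction of your accepted hits are wrong.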